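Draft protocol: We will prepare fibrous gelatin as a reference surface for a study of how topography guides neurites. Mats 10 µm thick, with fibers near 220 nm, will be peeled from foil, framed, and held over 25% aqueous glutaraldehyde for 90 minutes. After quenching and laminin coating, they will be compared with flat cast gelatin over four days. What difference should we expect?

Comments: The comparison rests on a texture surviving a step that can soften it. Small features on a soluble material round off and merge when they take up solvent, and fixing locks in whatever remains. Because this vapor is so moist, your fibrous sample may become partly flat. Expect any difference to be understated, perhaps enough to suggest that neurites ignore topography.

Gelatin keeps its fiber diameter when crosslinked on a thick polyvinylpyrrolidone (PVP) mat. The PVP turns to film, probably by absorbing the moisture, but doesn't swallow the fibers. Evidence for how much this helps is slight, so revise as follows.

1. Spin about 175 µm of PVP, then the gelatin, and store desiccated.
2. Crosslink the whole stack as drafted, in a fume hood, including a gelatin-only control.
3. Image both faces and measure about 100 fibers before and after, looking for unthickened fibers above a film.
4. Clamp dry, gelatin upward, and dissolve the PVP by immersion.
5. Quench in 2 M glycine for four hours, wash twice in buffered saline, and coat.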